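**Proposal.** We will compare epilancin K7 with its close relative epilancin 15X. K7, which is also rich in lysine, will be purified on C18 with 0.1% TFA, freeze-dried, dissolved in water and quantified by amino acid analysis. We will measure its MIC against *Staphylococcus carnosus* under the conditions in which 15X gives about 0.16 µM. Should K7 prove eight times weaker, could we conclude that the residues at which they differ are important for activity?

**Review.** This comparison assigns a difference to structure when the samples may also differ in salt form. Ions acquired during purification can remain with a charged molecule and change its apparent activity, so that a difference in handling passes for a property of the molecule.

The benchmark belongs to 15X exchanged into chloride, whereas your K7 will be a trifluoroacetate. Unexchanged 15X looks much weaker, although the trifluoroacetate is too dilute to act on bacteria itself. The cause is unknown, so I can only suspect the same of K7, but it could account for some or all of your gap. Accurate quantification won't exclude it, and you might go on to study residues that make no difference.

Please remove the trifluoroacetate before interpreting any MIC. Reserve a little K7, then lyophilize the rest from 2 mM HCl at least three times, using about 3 mL per mg each round. Treat a sample of 15X identically. Only then dissolve them in water and quantify them, checking removal by fluorine NMR. Assay both beside the reserved K7 at matched molar concentrations, with replicates. The two K7 salts should show whether the counterion matters, and only a reproducible gap between the exchanged peptides would support a structural explanation.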